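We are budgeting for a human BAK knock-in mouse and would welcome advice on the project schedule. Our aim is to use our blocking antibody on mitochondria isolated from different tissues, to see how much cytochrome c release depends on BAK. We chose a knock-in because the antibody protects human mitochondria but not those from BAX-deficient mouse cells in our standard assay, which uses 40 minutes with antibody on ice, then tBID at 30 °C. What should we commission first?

Hold the order until you have retested mouse mitochondria with antibody at 30 °C before adding tBID. Your case for the knock-in rests on a negative that ice alone could produce. An antibody can occupy human BAK in the cold yet bind mouse BAK too slowly, after which tBID triggers irreversible release before it catches up. The antibody 14G6 needs this warm step for mouse BAK, though how many others do is unknown.

Give both species' fractions 5 µg of antibody per 50 µL for 30 minutes, at 30 °C and on ice in parallel, and then activate. Add warmed controls without tBID, with and without antibody, and check binding before activation by native gel shift. If inhibition is incomplete, prolong the pre-incubation until binding plateaus before raising the concentration.

If you achieve nearly complete protection, ordinary mice may serve. Use those conditions and confirm binding in each tissue, because release through unbound BAK would make you underestimate BAK dependence. If healthy, warmed mitochondria remain unprotected even with more antibody, you have sound grounds for the knock-in or a different reagent.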